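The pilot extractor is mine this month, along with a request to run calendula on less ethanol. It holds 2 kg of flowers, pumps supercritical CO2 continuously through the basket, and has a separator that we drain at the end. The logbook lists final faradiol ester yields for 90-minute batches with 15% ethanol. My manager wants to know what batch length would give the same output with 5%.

The natural first move is to treat the logged yield as the available total, assume a slower rate, and solve for time. But the weaker fluid may level off below that total, so my answer could badly overpromise. It could also keep extracting and nearly catch up. Labs report both, so I need to check these flowers in this vessel.

I'll run both recipes for at least 180 minutes, draining the separator every 15 minutes and assaying against standards. Then I'll plot cumulative ester per gram against F = flow × time / flower mass. That axis matters because a big basket may have seen little solvent per gram and still have plenty to give.

I'll fit Y = A(1 − exp(−kF)) with separate A and k for each recipe. If the 5% curve has flattened by 90 minutes, doubling should add only about a tenth. If it is rising, I'll measure the gain from its late drains. If its plateau falls below our target, I'll recommend stronger conditions.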